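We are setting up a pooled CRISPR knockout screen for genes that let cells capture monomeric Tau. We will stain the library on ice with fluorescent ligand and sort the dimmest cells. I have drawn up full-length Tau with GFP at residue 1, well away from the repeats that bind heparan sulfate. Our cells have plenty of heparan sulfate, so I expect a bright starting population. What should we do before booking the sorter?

First build a version with GFP at the C-terminus, and treat that as your default probe. Distance from the repeats does not make the other end safe. A bulky N-terminal partner can eliminate Tau's attachment to cells, probably by obstructing a nearby membrane-binding region. Your whole library would then look dim, and you would be sorting noise. This effect is known for APEX2. GFP is about the same size, but whether it does the same needs checking.

Purify both fusions and free GFP. Stain unedited cells with equimolar series spanning 200 nM, without serum, for 30 minutes at 4 °C. Wash in cold buffer and record the median fluorescence of live cells. Subtract autofluorescence, correct for each preparation's brightness per mole, and subtract the free GFP value at every concentration.

Screen with an orientation that gives a climbing curve. A single flat curve points to the tag, while two call for a test with untagged Tau. Afterward, verify hits by individual knockdown and uptake of Tau lacking GFP.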